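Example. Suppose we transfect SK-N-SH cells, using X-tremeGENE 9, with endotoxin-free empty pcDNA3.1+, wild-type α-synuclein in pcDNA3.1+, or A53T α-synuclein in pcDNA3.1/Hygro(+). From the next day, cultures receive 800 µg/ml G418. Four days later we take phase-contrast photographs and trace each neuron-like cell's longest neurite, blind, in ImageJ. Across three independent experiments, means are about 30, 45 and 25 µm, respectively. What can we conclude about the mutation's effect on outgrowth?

G418 selection was developed for cells carrying a neomycin-resistance gene, and it enriches for transfectants only if their plasmid supplies that gene. The empty and wild-type pcDNA3.1+ constructs do. In pcDNA3.1/Hygro(+), it is replaced by hygromycin resistance, which gives no protection against G418. The A53T cells are therefore unprotected, however well they were transfected.

Could poor culture health account for the shorter neurites? It would need to reduce their length from 45 to 25 µm, a little under half. Four days at 800 µg/ml G418, a dose intended to kill sensitive cells, could readily do that by disrupting translation and causing retraction, rounding and detachment. Killing often takes a week or more, so traceable cells may remain even though the culture is dying. The other two cultures contain a growing share of resistant transfectants, whereas the A53T culture contains poisoned cells with no enrichment for expression. Blind tracing cannot correct that difference. A53T might itself be toxic, but any such effect is inseparable from the antibiotic's.

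Nothing can therefore be concluded about the mutation's effect on outgrowth. The 25 µm mean most likely reflects G418 toxicity, and continued selection should kill that culture. The comparison of wild type with empty vector, 45 against 30 µm, still supports increased outgrowth with wild-type α-synuclein. A53T should be recloned into pcDNA3.1+ and the experiment repeated with comparable expression confirmed and an untransfected G418 control. Alternatively, selection can be omitted and transfected cells identified with a fluorescent marker.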